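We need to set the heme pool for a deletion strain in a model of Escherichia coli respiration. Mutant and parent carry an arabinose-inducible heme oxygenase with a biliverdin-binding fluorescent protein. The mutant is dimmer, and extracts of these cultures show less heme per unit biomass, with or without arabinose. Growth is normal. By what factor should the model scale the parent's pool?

Derive what the measured ratio contains. Let the parent's natural heme content be H and the mutant's be dH. The model needs d.

The oxygenase consumes heme, and cells may compensate, so carrying it multiplies these contents by unknown factors, p in the parent and m in the mutant:

R = dHm / (Hp) = d × m/p.

Thus R equals d only if both strains respond alike. If m/p is small enough, R falls below one although d exceeds one. Extraction measures the same altered contents. Omitting arabinose need not make m equal p, because promoters leak, and normal growth fixes neither factor.

To obtain d, grow both genotypes with empty vector beside induced and uninduced sensor cultures, matching medium, heme supply and harvest time. Measure heme per biomass by pyridine hemochrome and by porphyrin fluorescence with an unheated blank subtracted. If the assays agree, give the model the empty-vector ratio.

Then log R − log d estimates log(m/p). A confidence interval from biological replicates that excludes zero shows construct dependence. No established correction factor exists, so leave the parameter unset until d is measured.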